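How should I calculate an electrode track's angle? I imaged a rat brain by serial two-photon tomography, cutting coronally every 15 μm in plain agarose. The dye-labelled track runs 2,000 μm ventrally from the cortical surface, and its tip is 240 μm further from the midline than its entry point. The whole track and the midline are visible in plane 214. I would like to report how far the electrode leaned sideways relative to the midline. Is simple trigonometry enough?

The usual approach is to take the arctangent of sideways travel over depth, and its flaw appears when the coordinates come from different physical sections. Block-face planes can match their neighbours closely yet drift by up to a few hundred microns through a stack, possibly because the blade keeps pushing one way. A track followed through many cuts then acquires a false lean. Separating that from real tilt takes an independent reference, such as embedded fluorescent spheres whose centres reveal each plane's offset.

Your track and midline, however, both lie in plane 214. No cut separates any of the points you need. Whatever offset that plane has is shared by all of them and cancels when you subtract coordinates. Simple trigonometry is therefore right, and you can proceed as follows.

1. Open plane 214 at full resolution and apply the pixel calibration for both image axes, so that coordinates are in microns.
2. Mark several points along the midline and fit a straight line. Using this as your reference takes care of any rotation of the brain in the image.
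3. Mark the centre of the dye at the entry point and at the tip.
4. Measure their separation parallel to the midline, V, and perpendicular to it, L.
5. Calculate θ = arctan(L/V). Your values give arctan(240/2,000), or about 6.8°, directed away from the midline.
6. Mark a few intermediate points to confirm that the track is straight. If the dye is patchy, fit a line through all the points and use its angle to the midline.
7. Repeat the marking a few times to estimate your reading uncertainty.

Report the result as the angle in the coronal plane of the fixed brain. You need neither beads nor a correction between planes to support it.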